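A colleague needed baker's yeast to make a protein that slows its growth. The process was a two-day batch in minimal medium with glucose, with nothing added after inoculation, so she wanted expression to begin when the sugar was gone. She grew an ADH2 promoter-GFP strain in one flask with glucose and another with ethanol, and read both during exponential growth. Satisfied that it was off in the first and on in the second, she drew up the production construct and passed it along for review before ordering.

The order should wait, because neither flask represents the production phase. Cells consuming their own ethanol after glucose exhaustion differ from cells grown on ethanol alone. In a minimal-medium batch, ADH2 can give roughly thirty times less expression than the ethanol flask suggests. The cause is uncertain, though limited protein synthesis after the diauxic shift may handicap a promoter that starts late.

SSA1 is the better first choice for her harvest. Both SSA1 and HXT7 rise across the shift, with expression on 20 g/L glucose peaking near two days and one day respectively. Support for SSA1 rests on limited reporter data, so she should confirm it as follows.

1. Put SSA1, HXT7 and, for comparison, ADH2 ahead of GFP with the same terminator, integrated at one locus. Add a TEF1 benchmark and a GFP-free strain.

2. Grow them in the production medium, buffered with 100 mM MES. Sample during early growth, about every four hours around the shift, and on to harvest. Locate the shift by measuring glucose and ethanol, since it moves with strain and inoculum.

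3. Read 5,000 to 10,000 cells by flow cytometry straight after sampling. Correct mean fluorescence for size and complexity using mean forward and side scatter: N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), taking Nref from the parallel GFP-free culture.

4. Look for low early expression together with high absolute expression during production. Check SSA1 for leakiness in the producing strain, because stress activates it. Stable GFP accumulates, so a late peak does not prove continuing transcription.

5. Put the real gene behind the best two promoters and compare both growth and titre. A strain may grow well again simply because it makes almost nothing.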